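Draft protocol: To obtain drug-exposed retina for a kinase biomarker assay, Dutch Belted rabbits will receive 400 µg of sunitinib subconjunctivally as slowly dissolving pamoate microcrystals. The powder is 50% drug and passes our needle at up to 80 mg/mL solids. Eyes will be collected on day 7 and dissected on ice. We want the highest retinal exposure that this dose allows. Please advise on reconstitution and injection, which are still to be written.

Comments: The missing section decides how far a long-lived deposit will extend. Every extra bit of surface through which a deposit can deliver is accompanied by surface through which it can be depleted, and it is easy to count only the first.

A generous bleb would reach more sclera, but its outer face would meet more conjunctival blood and lymph vessels. That is probably why diluting these crystals can lower retinal levels at a week. Weak exposure could then make a sound biomarker appear unresponsive.

Dose for dose, a compact injection can supply the retina with several times as much as a bulky one. No optimum is established, so start from the smallest volume that you can give reliably:

1. Reconstitute to 80 mg/mL solids. This contains 40 µg of drug per microlitre, making the injection 10 µL.
2. Resuspend before each loading, and assay trial shots to detect losses from settling or dead space.
3. Inject posteriorly at one site, and record any backflow.
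4. At collection, separate retina from choroid and pigment epithelium, where levels can be tenfold higher, and reserve a portion for measuring drug and active metabolite.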